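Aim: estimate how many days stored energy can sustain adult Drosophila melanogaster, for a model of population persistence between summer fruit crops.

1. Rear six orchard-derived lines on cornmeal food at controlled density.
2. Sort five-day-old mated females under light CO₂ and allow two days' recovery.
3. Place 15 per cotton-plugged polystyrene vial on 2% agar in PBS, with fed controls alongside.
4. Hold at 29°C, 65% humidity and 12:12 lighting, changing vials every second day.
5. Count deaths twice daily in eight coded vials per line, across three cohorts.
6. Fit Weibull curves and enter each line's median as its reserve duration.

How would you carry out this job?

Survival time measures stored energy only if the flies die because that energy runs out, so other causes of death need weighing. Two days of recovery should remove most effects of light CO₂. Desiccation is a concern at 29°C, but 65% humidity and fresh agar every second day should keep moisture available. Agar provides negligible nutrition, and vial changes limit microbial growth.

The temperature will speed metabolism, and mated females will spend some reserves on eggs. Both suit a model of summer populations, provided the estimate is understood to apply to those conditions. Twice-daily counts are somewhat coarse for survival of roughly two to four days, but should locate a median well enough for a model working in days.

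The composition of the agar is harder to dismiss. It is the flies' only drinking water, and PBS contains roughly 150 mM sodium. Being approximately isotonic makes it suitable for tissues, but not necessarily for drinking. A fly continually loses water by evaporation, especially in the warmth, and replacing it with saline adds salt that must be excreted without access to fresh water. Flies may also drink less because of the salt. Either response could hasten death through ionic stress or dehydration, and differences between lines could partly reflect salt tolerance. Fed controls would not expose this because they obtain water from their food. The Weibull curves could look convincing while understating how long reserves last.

Would plain water agar settle the matter? It removes the salt load, but flies that keep excreting and laying eggs would then have no source of minerals. That might also shorten life, and one survival curve could not show whether it had. The medium should withhold calories while causing as little other stress as possible, and the assumption that flies die with empty stores needs its own test.

Make two changes. First, replace PBS with 2% agar containing only the salts, trace metals and buffer of the chemically defined holidic fly diet, running water and PBS agar alongside in the first cohort. If survival differs, the shorter times cannot reflect reserves alone, so continue with the medium that supports the longest survival. Second, measure triglyceride and glycogen at the start and near death. Enter the medians as reserve duration at 29°C only if those stores are largely spent, and otherwise treat them as lower bounds.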